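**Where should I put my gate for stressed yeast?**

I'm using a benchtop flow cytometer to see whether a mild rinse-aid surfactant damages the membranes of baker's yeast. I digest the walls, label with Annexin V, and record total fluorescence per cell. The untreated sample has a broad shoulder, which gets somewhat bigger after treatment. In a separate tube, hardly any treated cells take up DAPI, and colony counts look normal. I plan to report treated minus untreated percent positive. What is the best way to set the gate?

No gate on total fluorescence can reliably give you that answer, because you need to see where the label sits. Healthy budding yeast expose phosphatidylserine at bud scars, and your cytometer adds that signal to any from wounds. Something like half the cells in a log-phase culture have scars, which could explain your shoulder. Subtraction misses wounds on mothers that were positive already, and it goes wrong if the surfactant changes how many mothers there are.

Take fresh treated and mock samples to a microscope. Digest gently in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature, adjusting the time so that the label gets in and the scars survive. Give them 20 minutes in red Annexin V, add Calcofluor white, and collect two-color stacks from the top of each cell to the bottom.

Now look at the chitin under each red patch. **A ring is a bud scar, so ignore that patch. A spot marks a wound, so keep it.** Don't discard patches merely because they overlap Calcofluor. Compare samples using 100 × (cells with at least one patch outside scars) / (all cells scored), and list burst or evenly stained cells separately. Call this phosphatidylserine exposure outside scars, since it may not capture every past wound.

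The scar signal hasn't been widely confirmed, so see for yourself whether mock patches lie mostly on rings and the new ones on spots.

Your DAPI tube doesn't clear the surfactant, either. Yeast appear to reseal so quickly when calcium is available that you can expect to miss most wounded cells. Run four tubes of undigested cells for 15 minutes in DAPI medium: plain, surfactant, 20 mM EGTA, and surfactant plus EGTA. Strong uptake in just the last tube points to wounding with fast repair. Treat it as supporting evidence, because EGTA may also make cells more fragile.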